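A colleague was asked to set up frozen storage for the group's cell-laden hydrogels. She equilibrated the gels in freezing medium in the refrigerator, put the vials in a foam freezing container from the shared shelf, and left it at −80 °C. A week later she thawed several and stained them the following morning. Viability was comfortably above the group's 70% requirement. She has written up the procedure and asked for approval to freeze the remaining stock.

Approval should wait for two things: a temperature record from inside a vial and a longer look at the thawed cells. Containers sold as 1 °C/min can differ roughly threefold in cooling time. Cells cooled too quickly may have intact membranes the next morning, then secrete poorly, fail to multiply and die over several days. Her stain cannot exclude that outcome.

She should complete the following work.

1. Fit a logging probe rated for −80 °C into a dummy vial with the working volume of freezing medium. Fill the other slots as planned and seal the lid around the wire.
2. Run the entire procedure, refrigerator included, recording every one to five minutes until the temperature levels off. Do this about four times.
3. Plot the runs and divide temperature drop by elapsed time over a set interval, since cooling slows near the end. Going from −10 to −40 °C should take about half an hour.
4. Check that the decline is gradual and repeatable. Arrival at −80 °C inside an hour is a warning. If it is too fast, change containers or add insulation or thermal mass, and log again.
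5. Write the load, starting temperature and freezer position into the procedure. Base the minimum hold before liquid nitrogen transfer on the slowest run.
6. Freeze pilot gels, thaw them and allow a day of recovery. At 24 and 96 hours after thawing, measure dead fraction, cell number, spreading and a relevant secreted factor alongside unfrozen gels from the same batch.
7. Measure the gels and calculate total cells as density times volume, because shrinkage can mimic growth.

The stock can be frozen once viability holds, growth resumes and secretion accumulates, even if below unfrozen levels. Her container may prove adequate. The evidence linking container design to injury is limited, so the decision should rest on these measurements.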